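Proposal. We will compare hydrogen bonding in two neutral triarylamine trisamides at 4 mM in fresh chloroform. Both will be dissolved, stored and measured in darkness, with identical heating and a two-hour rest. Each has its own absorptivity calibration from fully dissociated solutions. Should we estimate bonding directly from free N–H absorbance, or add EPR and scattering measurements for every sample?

Review. These solutions can assemble slowly on standing, but the matched heating and rest keep the comparison fair. Bonding is also being inferred from a missing signal, which inflates the answer if anything else removes that signal. In irradiated triarylamine amides something does: sparse radical cations disturb the spectra of several times their number of molecules, probably through mixed-valence association, leaving only an upper bound on bonding.

That requires oxidation, however, and your neutral compounds meet neither light nor an added oxidant. Take the first option. Integrate the band near 3433 cm⁻¹, divide by the area expected for the fully dissociated compound at the same concentration and path length, and subtract from one. Report the results as ordinary estimates of bonding.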